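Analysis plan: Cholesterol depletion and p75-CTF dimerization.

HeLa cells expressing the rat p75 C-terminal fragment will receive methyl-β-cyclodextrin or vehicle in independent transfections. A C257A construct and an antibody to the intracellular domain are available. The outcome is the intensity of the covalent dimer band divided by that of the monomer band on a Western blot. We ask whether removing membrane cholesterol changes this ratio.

The conventional preparation leaves out reductant to preserve the disulfide. Under those conditions, however, p75-CTF can form a heavy smear with little monomer, probably because protein is held in large aggregates. This could inflate our outcome by an unknown amount. We will therefore use SDS sample buffer containing 1% β-mercaptoethanol (about 140 mM), which should clear the smear and retain the transmembrane Cys257-linked dimer.

1. Cells will be lysed cold with protease inhibitors and 10 mM iodoacetamide. This limits new disulfides but cannot be relied on to prevent smearing.

2. Because the concentration comes from one laboratory without a reported titration, we will first run one lysate at 0%, 1% and the standard 5%. Empty lanes will separate conditions because reductant diffuses. We will accept 1% if smearing falls and both bands are clear, lower it if dimer is lost, and raise it slightly if smearing remains.

3. All compared samples will receive the same concentration, heating and time in buffer. Equimolar DTT will not be substituted, as even 20 mM can reduce purified dimers.

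4. Blots will be probed for the intracellular domain, with monomer measured near 25–30 kDa and dimer near 50 kDa. The dimer must collapse on full reduction and be absent from C257A samples.

5. If the dimer is faint, separate cultures will receive 10 µM compound E for 16 hours to inhibit γ-secretase and accumulate dimers. These will serve only as positive controls because the treatment alters the biology.

6. We will compare ratios between identically prepared samples and report the actual reductant concentration. Ratios will not be presented as absolute proportions in cells. Any question about noncovalent oligomers will require a separate cross-linking experiment, such as BS3 treatment of intact cells.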